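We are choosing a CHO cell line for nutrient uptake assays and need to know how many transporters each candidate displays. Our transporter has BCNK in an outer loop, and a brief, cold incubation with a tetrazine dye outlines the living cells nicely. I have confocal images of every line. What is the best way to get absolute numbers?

Measure what fraction gets stained. Cellular labeling departs from solution kinetics, nearly stalling after a 1-2 minute burst, at perhaps 20% for 1.6 µM and five minutes on ice. Longer, warmer or richer incubations add modestly, and excess dye can be harmful.

Attach cytoplasmic eGFP, and calibrate its brightness and that of BCNK-reacted dye by correlation spectroscopy at your imaging settings. Calculate molecules as mean membrane counts / (dwell time × brightness). Total transporter is eGFP/0.8, and efficiency is dye/total.

The evidence is narrow and mixed, so verify the yield in your CHO cells.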